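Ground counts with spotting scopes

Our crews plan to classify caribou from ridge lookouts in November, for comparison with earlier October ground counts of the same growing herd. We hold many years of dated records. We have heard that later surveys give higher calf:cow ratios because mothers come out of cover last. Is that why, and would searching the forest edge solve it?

1. Separate pattern from cause. During growth, Newfoundland caribou ratios average about 10 calves per 100 cows higher per month of autumn delay. Late-returning mothers are plausible, but better calf years or different methods coinciding with late surveys could also be responsible, so extra searching might not help.

2. Check locally, since ground counts may differ. Regress growth-period ratios on day and linear year, then multiply both 95% slope limits by your gap.

3. Match October's date to remove the gap. Failing that, claim only changes exceeding both products plus sampling error.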